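An intervention can alter the means of observation, and I keep meeting this in my reading. A luciferase sensor for a DNA damage signal ought to brighten with peroxide. At customary doses its light is suppressed although the signal is there, possibly because oxidation interferes with the readout.

Likewise, a voltage that turns liquid crystal molecules also changes how the material bends light. That shifts the microscope's focus, so differences between depths look larger than they are. The mechanisms are unrelated, but both treatments get into the measurement.

Now for next month's job.

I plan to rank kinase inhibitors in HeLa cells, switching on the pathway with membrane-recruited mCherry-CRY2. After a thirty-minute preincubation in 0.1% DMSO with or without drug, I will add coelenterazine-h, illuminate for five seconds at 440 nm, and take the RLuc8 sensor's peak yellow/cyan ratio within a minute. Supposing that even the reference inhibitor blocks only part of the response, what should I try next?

More inhibitor is tempting. But my light, like the peroxide and the voltage, reaches the detection system too. Such a pulse dims RLuc8's cyan output for up to two minutes, perhaps by exciting coelenterazine-h, and the ratio goes up. Blocking the kinase would leave that rise, so every compound would look less effective than it is.

An internal reference rescues the liquid crystal measurement, but my channels change unequally, so dividing them won't help. As with peroxide, I should change the stimulus. I'll use 100 ms at 490 nm through a narrow filter, starting at 55 µW/cm², and find the lowest dose that reliably recruits mCherry. Cells lacking CRY2, given sensor, substrate and the same flash, should show no response. With that confirmed, I'll rank the inhibitors at 490 nm.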